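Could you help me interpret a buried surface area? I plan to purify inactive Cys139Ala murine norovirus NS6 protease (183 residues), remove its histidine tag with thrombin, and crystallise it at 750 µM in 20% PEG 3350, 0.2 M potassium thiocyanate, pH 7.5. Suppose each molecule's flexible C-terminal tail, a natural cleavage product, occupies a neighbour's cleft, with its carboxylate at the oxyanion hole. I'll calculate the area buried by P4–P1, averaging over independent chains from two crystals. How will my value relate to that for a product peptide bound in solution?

My first question is whether this contact is chemically the same as a bound product. The tail is a natural cleavage product, and its carboxylate sits at the oxyanion hole, just where cleavage would leave it. Cys139Ala removes only a sulfur atom, so I would expect a small local effect on area, with the specificity pockets preserved.

Could tethering to a neighbour force an unnatural pose? To change the area substantially, packing would have to shift the register or pull a large side chain out of its pocket. But P4–P1 is held by backbone hydrogen bonds and side-chain pockets, and the carboxylate position supports the correct register. The flexible residues upstream can absorb packing strain, so distortion is much likelier at P5 and beyond. Agreement among independent chains, with clear density, would support that further. The high crystal concentration favours occupancy of a weak site, but needn't alter its geometry.

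I also want the calculation to compare like with like. I would use only P4–P1 and the receiving protease, excluding the rest of the donor and other lattice neighbours, and state whether I am reporting the total area lost from both partners or half of it.

Calculated that way, I expect your value to be a good estimate for the same four residues of a product peptide bound in solution, probably within roughly 10%, with small differences from side-chain motion and fraying at P4. It describes the bound pose, and does not by itself give the affinity.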